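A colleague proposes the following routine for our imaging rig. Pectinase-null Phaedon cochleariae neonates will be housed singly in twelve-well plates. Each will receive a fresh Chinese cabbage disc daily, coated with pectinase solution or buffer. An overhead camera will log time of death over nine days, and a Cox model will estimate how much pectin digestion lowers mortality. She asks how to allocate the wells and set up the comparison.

The natural first move is to split the wells between enzyme and buffer and report that hazard ratio. It would give pectin digestion too much credit. These larvae survive better even on boiled pectinase or bovine serum albumin (BSA), and filming their deaths does nothing to separate that benefit from catalysis.

I recommend randomizing three wells per plate to each of buffer, active enzyme, boiled enzyme and BSA. Confirm that the boiled stock is inactive, apply equal protein masses, and use one wetting agent throughout. Allowing for plate in the model, take active versus boiled as the catalytic effect and BSA versus buffer as the effect of protein generally. Expect both protein controls to finish between the other two groups.

The plate count also needs revisiting, since an effect half as large takes roughly four times the larvae. Run several preliminary plates of buffer against BSA at the enzyme's mass, using the images to measure survival and disc area eaten per live larva. Then book enough plates to resolve the smallest worthwhile difference between active and boiled enzyme.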